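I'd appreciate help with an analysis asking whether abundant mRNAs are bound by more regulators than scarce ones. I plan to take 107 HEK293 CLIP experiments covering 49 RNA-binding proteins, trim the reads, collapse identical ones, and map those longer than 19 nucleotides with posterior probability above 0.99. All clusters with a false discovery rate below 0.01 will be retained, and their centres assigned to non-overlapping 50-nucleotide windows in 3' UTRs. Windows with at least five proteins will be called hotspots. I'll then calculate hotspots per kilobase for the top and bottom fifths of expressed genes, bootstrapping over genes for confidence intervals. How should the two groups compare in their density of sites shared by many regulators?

A CLIP cluster is called only when enough distinct reads accumulate, and read number depends on transcript abundance as well as occupancy. The top and bottom expression fifths probably differ by tens to hundreds of times, so an equally occupied site can pass easily in one and yield no reads in the other. Requiring five proteins compounds the bias: for a site bound by exactly five, detection probabilities of 0.8 and 0.2 per protein give roughly a thousandfold difference in hotspot recovery. False discovery control, length normalisation and bootstrapping do not restore missed sites.

Background fragments recovered regardless of the protein could add false hotspots, mostly on abundant transcripts. This may be appreciable, but even perfectly specific CLIP would show the detection bias.

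The top fifth will therefore almost certainly show far more hotspots per kilobase, even if binding per molecule is identical, so the planned comparison cannot establish that abundant mRNAs have more regulators. Within each experiment, reads should be thinned in inverse proportion to independently measured transcript abundance, clusters called again, and recurrent control-library regions excluded. If the bottom fifth is too sparse, better-covered expression bins should be compared. Only a difference remaining at equal detection power would support a biological reading.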